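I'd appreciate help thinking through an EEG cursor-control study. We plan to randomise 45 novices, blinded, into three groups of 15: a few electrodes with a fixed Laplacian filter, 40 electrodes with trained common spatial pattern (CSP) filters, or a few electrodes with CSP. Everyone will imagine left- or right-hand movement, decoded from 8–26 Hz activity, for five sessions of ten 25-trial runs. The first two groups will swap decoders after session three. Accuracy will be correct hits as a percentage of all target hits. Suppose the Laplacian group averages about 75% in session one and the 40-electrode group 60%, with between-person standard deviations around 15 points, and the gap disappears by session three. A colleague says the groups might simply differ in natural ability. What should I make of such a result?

You should read it as good evidence that the Laplacian setup gives novices better initial control than 40-electrode CSP, with the advantage fading by session three. Natural ability is an unlikely explanation.

People do differ widely in how distinct their motor imagery rhythms are, but that variation is already included in your 15-point standard deviation. Because you randomised, any imbalance between groups arises by chance, which is exactly what the statistical comparison allows for. With 15 people per group, the standard error of the difference is 15 × √(2/15), or about 5.5 points. Your 15-point gap is about 2.7 standard errors, giving a two-sided p of roughly 0.01 and a 95% confidence interval of roughly 4 to 26 points. If the decoders were equivalent, random allocation would produce a gap that large only about once in a hundred studies. The size of the advantage is therefore imprecise, but its direction is well supported.

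The time course also fits a decoder effect. A group with inherently more distinguishable signals would generally be expected to keep some of its lead, whereas yours converge while still using their original decoders. A fixed Laplacian needs no spatial training, while CSP must estimate weights for 40 channels from a novice's limited and inconsistent early data. It can plausibly start worse and catch up as the signals stabilise and the filters are retrained.

The third group will help you interpret the difference. If CSP with few electrodes starts near 75%, that points to the difficulty of fitting many channels, while a start near 60% points to CSP training itself. The swap will show whether acquired skill transfers between decoders. Report an initial Laplacian advantage of about 15 points, with its interval, that was no longer detectable by session three.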